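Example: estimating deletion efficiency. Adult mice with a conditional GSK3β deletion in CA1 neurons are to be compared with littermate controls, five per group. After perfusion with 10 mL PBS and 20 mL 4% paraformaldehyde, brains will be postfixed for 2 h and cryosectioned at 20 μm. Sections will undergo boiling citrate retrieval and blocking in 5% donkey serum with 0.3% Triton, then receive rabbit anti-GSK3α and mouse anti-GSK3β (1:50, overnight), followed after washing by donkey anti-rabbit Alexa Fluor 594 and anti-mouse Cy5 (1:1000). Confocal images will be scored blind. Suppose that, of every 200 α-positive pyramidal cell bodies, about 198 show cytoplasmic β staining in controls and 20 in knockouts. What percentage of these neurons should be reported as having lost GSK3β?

I start with the denominator. GSK3α comes from a separate gene and should persist after β is deleted, so it lets me count pyramidal cell bodies regardless of their β status. Of those, 198 in 200, or 99%, are β-positive in controls, against 20 in 200, or 10%, in knockouts.

My main question is whether that fluorescence really represents GSK3β. An anti-mouse secondary on mouse tissue can bind endogenous IgG, and donkey serum won't prevent that. However, perfusion removes most blood IgG, and an intact blood-brain barrier admits little to the parenchyma. I would expect any residue mainly in vessels and meninges, which look quite different from pyramidal cytoplasm. The counts also limit the problem, because general secondary binding would light up both genotypes, yet 180 of 200 knockout cells are negative. Even if all 20 remaining positives were artefacts, the true loss would only rise from 90% to 100%, and a minority of neurons escaping recombination is the likelier explanation. A section without primary antibodies would show any such background. The same 180 cells, positive for α and negative for β, also argue against meaningful bleed-through or recognition of α by the β antibody.

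Could weak staining instead be making intact neurons look deleted? With identical processing, only 1% of control neurons are missed, so fixation, retrieval and antibody penetration are evidently adequate. Correcting for that gives a loss of 1 − 20/198, or 89.9%, essentially the same as the uncorrected 90%.

I would report that about 90% of α-positive CA1 pyramidal neurons have lost detectable GSK3β, giving the underlying figures of 10% β-positive in knockouts and 99% in controls.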